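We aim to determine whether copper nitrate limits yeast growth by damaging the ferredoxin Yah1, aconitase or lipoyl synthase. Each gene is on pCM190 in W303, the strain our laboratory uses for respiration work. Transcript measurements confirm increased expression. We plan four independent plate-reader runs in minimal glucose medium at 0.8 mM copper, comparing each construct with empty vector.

W303 has functional Hap1, which can hide protection by extra ferredoxin, possibly through spare mitochondrial capacity. Our primary comparison will therefore use Hap1-defective BY4741, with copper retitrated to slow growth clearly. We will compare ln(2)/doubling time against empty vector. Because this host effect is thinly documented, HAP1-complemented cells will run alongside, but lost protection there will not disqualify a candidate. W303 will serve for testing weakened alleles at barely inhibitory copper. We will avoid hosts lacking SOD2 or methionine sulfoxide reductases, where protection can reverse or disappear.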